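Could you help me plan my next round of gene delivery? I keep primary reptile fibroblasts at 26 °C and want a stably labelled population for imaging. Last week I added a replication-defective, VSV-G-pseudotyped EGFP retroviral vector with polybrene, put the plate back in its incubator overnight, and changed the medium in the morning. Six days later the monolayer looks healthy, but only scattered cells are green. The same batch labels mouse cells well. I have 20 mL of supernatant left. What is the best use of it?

The fraction of cells that turn green depends on the temperature during infection, and a mammalian retroviral vector can work poorly at a temperature that suits reptile cells. The likely reason, still untested, is that its enzymes need mammalian warmth. Before concentrating your stock, try warming the cells for the infection alone.

Spend part of the supernatant on a pilot, working at biosafety level 2.

1. Grow three six-well plates at 26 °C to about 40% confluence.
2. Give replicate wells on each plate 2 mL of equal parts filtered supernatant and complete medium, with 4–8 µg/mL polybrene. Keep the batch and doses identical throughout.
3. Include vector-free wells with and without polybrene on every plate, so that you can tell reagent toxicity from heat damage.
4. Incubate one plate each at 26, 30 and 37 °C in humidified 5% CO₂ for 16 hours.
5. Replace the inoculum with 2 mL of fresh medium and return everything to 26 °C.
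6. Score EGFP at about three days and again at five to seven days, because these cells divide slowly.

Adopt the condition that gives the most living green cells that go on dividing. Expect 37 °C to deliver best if your cells tolerate it, perhaps reaching a third of them. The evidence is thin and comes from sea turtle fibroblasts, so your pilot should decide the matter. If the warmed controls suffer, shorten the exposure or use 30 °C.

Before imaging, compare the morphology and karyotype of the labelled population with those of the parental cells. Maintain it at 26 °C, since surviving one warm night does not mean that it can live at 37 °C.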